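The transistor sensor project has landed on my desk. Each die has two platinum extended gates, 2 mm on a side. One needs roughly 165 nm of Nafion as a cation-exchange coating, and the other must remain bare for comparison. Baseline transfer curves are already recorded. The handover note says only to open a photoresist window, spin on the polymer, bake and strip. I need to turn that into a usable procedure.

Whatever the electronics do, I am casting a liquid into a hole, so the hole's depth is my main decision. Dividing 165 nm by a solids volume fraction near 0.003 gives 55 µm of dispersion. Resist ten times the dry coating would lie beneath that until drying was almost over, inviting a continuous membrane that could peel off the gate. I will use 15–20 µm instead, which should break the surface while the liquid can still separate.

The coating mix will be one part 5% Nafion to five parts isopropanol, spun at 750–1000 rpm for 3–10 seconds. Bonding takes a 120 °C convection bake lasting 20 minutes.

I am borrowing one laboratory's experience, with no established lower limit on wall height, so I will sacrifice a few dies first. They will tell me which solvent, soak and agitation remove the baked resist. I will profile the gates for thickness and rims, tune dilution or speed, and count missing or bridged coatings. My first response to bridging will be a lighter deposit.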